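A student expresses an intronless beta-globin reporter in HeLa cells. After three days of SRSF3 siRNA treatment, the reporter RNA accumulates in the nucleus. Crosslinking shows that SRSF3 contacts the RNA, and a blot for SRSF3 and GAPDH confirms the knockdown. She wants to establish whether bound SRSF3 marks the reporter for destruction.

Question 1: What else could explain the accumulation?

Answer: SRSF3 depletion in HeLa also depletes NEXT, an adaptor that feeds RNA to the nuclear exosome. Decay could be generally impaired.

Question 2: What should her blot have included?

Answer: Every knockdown and control needed probing for the NEXT subunits RBM7, ZCCHC8 and MTR4, and a core exosome subunit such as RRP40, with control dilutions for quantification.

Question 3: Does crosslinking justify a direct claim meanwhile?

Answer: No. Bound RNAs also accumulate when their decay machinery disappears. She should conclude that SRSF3 promotes turnover directly or indirectly, naming NEXT loss as a possible route.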